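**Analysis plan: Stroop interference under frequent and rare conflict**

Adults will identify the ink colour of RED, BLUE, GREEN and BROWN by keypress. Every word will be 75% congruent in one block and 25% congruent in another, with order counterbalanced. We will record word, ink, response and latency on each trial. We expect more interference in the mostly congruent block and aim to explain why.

Previous-trial covariates miss responses retrieved from a word's more distant last appearance. Such retrieval could generate the entire block difference, so our primary test concerns response match.

1. Before exclusions, we will locate each word's most recent occurrence within participant and block. `match` will be +0.5 if the response given then is required now, and −0.5 otherwise.
2. We will remove first appearances and trials with an error currently, on the preceding trial or at that occurrence.
3. If block position moderates the interaction, we will analyse first blocks separately.
4. We will fit a multilevel `cong * block_type` model, then separately add `match`, congruency by previous-trial congruency, and congruency by last-occurrence congruency. Trials will stay identical, with congruencies coded ±0.5.
5. We will combine the two overlapping last-occurrence accounts, then drop each and compare fit.

Because published findings vary, we will check whether `match` shrinks the interaction by the predicted two thirds of the matching benefit, reporting confidence intervals. Disappearance will mean that retrieval suffices. Any remainder could reflect either control or contingency learning.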